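A hasty reader would conclude that DTT triggers less recycling of yeast endoplasmic reticulum than starvation does, because less of a fluorescent tag gets cleaved. Yet DTT can be the stronger trigger. It probably also hampers the enzymes that cut the tag.

The same reader would diagnose iron starvation in pump-deficient Vibrio from a rise in the iron-regulated gene hutA. That rise actually comes from a stress response to trouble in the cell envelope. The mechanisms differ, but each intervention acts on the indicator itself.

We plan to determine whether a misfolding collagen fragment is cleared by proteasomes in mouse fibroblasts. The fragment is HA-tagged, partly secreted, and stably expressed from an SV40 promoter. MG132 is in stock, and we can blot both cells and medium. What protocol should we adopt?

Our indicator is also open to interference, because the treated cells must synthesise it. The band corresponds to the cleaved tag or hutA, and transcript supply is the side route. Less mRNA could hide degradation, while more could mimic rescue.

Constitutive viral promoters give no guarantee. For unknown reasons, long, high-dose MG132 can lower CMV-driven mRNA in chicken hepatoma cells, taking cellular and secreted protein down severalfold. Our line and promoter need their own check.

1. Pilot 1–10 µM for 2–8 hours with matched vehicle.
2. Measure transgene mRNA in each condition, using DNase and controls without reverse transcriptase.
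3. Select the mildest exposure that raises polyubiquitin and preserves mRNA and viability.
4. Quantify the fragment in lysate, medium and pellet.
5. If mRNA and protein fall together, draw no conclusion about degradation, and run a short chase.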